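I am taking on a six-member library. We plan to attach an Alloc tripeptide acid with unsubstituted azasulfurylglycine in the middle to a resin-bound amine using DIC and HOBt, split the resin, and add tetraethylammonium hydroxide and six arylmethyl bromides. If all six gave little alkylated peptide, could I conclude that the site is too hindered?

That inference assumes that a delicate building block survives an earlier reactive step. Reagents meant for one group can alter others, and the shortfall then gets blamed on whatever was being tested. In peptide mass spectrometry, impurities in certain labelling reagents modify side chains, and the missing peptide is mistaken for evidence of enzyme cleavage.

I could similarly blame alkylation for a loss during coupling. With hydrogen on its sulfonyl-bound hydrazide nitrogen, the activated fragment can pass mostly its N-terminal residue to the resin, probably by way of deprotonation. Most chains would then have no site to alkylate, so poor yields would say little about hindrance.

For a fair test, I need Fmoc on that nitrogen and Alloc on the N-terminus. I will treat the tert-butyl ester with 1.2 equivalents of Fmoc-OSu and 1.4 of sodium carbonate, cleave the ester, couple and cap. When LC-MS of a cleaved sample confirms all three residues, I will apply 20% piperidine twice for 30 minutes and compare the bromides.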